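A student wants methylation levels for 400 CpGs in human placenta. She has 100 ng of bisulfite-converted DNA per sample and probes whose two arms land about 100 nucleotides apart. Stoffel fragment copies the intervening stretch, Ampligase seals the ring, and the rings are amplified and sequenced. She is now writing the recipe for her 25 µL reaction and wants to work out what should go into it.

Begin with where reads come from. A sealed probe can be a correct circle (C), an empty circle (E) or a chimera (X), and all can amplify. The useful share of circles is therefore C/(C + E + X). Polymerase Km describes synthesis speed, which does not determine this ratio. Adding dNTP can lower the insert fraction, possibly through displacement of the ligation arm or extension of misbound probes, although neither explanation is established.

Next, ask how little will suffice. Maximum demand equals genome copies × targets × gap length. Here, 30,000 × 400 × 100 gives 1.2 billion nucleotides, or 2 fmol. Even 5 nM supplies 125 fmol in 25 µL.

Low concentrations are thus affordable, given time. She should start at 5–50 nM and fill for 16 hours at 50 °C.

Arithmetic cannot locate the optimum, and laboratories report mixed results. She should sequence reactions crossing 5, 50 and 500 nM with 50 and 53 °C, shortlist those rich in inserts, and keep the one covering the most targets. Without rebalancing, perhaps half her targets will be usable.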